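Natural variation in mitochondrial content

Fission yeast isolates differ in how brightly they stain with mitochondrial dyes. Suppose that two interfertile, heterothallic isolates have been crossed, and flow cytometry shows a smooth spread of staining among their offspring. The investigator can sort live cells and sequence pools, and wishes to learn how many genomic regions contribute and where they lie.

Sorting these offspring immediately risks an undercount. Each parent may carry both increasing and decreasing alleles, and close neighbors are seldom parted by one meiosis. Two equal, opposing alleles that recombine 2% of the time each display just 4% of their effect. Three meioses roughly double this, while also shortening the segments that limit resolution.

Recombination should therefore precede selection. Allow a large, unselected population of offspring to mate at random and sporulate, recover the spores, and repeat. Stain the resulting haploids and sort the upper and lower 5% after correcting for cell size. Additional sorting deserves only leftover time, as it chiefly enlarges differences that recombination has already uncovered.

Sequence the pools and calculate G = 2Σ O ln(O/E) from each variant's observed and expected allele counts. Sign G by the frequency difference before smoothing, so that opposing neighbors appear as separate peaks and troughs.

The supporting evidence comes from budding yeast reporters, and findings are inconsistent between laboratories. Verify the benefit by mapping first- and third-generation offspring at a matched false discovery rate.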